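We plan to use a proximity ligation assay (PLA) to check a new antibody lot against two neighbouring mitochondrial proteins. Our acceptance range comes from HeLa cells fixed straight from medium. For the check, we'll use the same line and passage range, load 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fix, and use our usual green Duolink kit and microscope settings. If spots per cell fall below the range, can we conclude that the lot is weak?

Your test samples get a staining step that your reference samples never had. Whenever a count is judged against a benchmark, any effect of an added step is charged to the thing being tested. That holds even for a step meant only to make the picture easier to read.

Here the added step is the mitochondrial stain, and the antibodies would take the blame. The expected error is downward, so a sound lot could fail. A low count wouldn't tell you whether to return the antibodies or change the preparation.

Loading live cells with MitoTracker Red CM-H2XRos at your dose can reduce the PLA spots detected after fixation. Why it does so isn't known, and the size of the loss isn't established, so you can't just lower the acceptance range to compensate.

Run the lot check on coverslips that never see MitoTracker, with equally dye-free controls lacking primary antibody. Acquire and threshold the images as you did for the benchmark, and judge the lot on those counts alone. To confirm that the new antibodies give spots in mitochondria, stain parallel coverslips and carry them through the same run. Inspect them in single optical planes, use them to measure mitochondrial content, and leave their spot numbers out of the acceptance decision.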